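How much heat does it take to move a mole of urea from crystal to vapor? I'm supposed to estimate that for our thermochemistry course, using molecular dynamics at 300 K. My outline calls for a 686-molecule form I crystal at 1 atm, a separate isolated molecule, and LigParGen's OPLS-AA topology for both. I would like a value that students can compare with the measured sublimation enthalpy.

Before averaging any energy, I must see that the crystal survives dynamics. I'll run about 10 ns with each axis scaling independently and look for intact form I packing, steady lengths near experiment, and matching averages for a and b.

LigParGen's urea can lose its lattice at this temperature, though the evidence goes no further than one visual assessment. The amorphous solid can still have nearly the experimental cohesive energy, and the minimized cell can look fine. My students could get the right number for the wrong phase.

That topology is effectively a different model from tabulated OPLS-AA, so I'll replace it completely. Tabulated OPLS-AA and GAFF-D3 both retain form I, and GAFF-D3 gets closer on cohesive energy. I'll also check aqueous density and diffusion against experiment, since LigParGen's overly dense solutions show what an energy comparison can miss.

With identical parameters in both phases, ΔHsub ≈ ⟨Ugas⟩ − ⟨Ucrystal⟩/686 + RT, where U is potential energy and RT is about 2.5 kJ/mol. I'll use GAFF-D3 and report the enthalpy once those checks pass.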